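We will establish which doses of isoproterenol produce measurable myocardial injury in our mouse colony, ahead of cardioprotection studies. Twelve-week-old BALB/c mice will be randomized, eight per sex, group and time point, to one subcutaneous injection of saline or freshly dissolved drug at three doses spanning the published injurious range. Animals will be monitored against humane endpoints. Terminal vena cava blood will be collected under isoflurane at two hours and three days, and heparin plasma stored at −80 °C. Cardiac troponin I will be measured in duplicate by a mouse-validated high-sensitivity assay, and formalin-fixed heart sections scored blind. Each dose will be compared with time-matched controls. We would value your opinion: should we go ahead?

Isoproterenol oxidizes in solution, so my first thought is whether the mice will receive the intended dose. Dissolving it freshly largely settles that. Restraint and injection release the animals' own catecholamines, but saline controls experience the same handling.

Isoflurane does more than anesthetize, since it can protect myocardium and lower blood pressure. That would concern me if it were given before or during dosing. Here it comes only at collection, when the injury has had at least two hours to develop, and a few minutes of exposure should not remove troponin already circulating. Drawing from the vena cava also avoids the troponin release that cardiac puncture can cause.

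Heparin can bind troponin and shift some immunoassay readings, and hemolysis can interfere too. However, every group shares the same matrix, the assay is validated for mice, and a modest shift is unlikely to conceal the large rise expected from an injurious dose. Storage at −80 °C is appropriate.

BALB/c mice can develop spontaneous epicardial mineralization and fibrosis, particularly over the right ventricle, which might be scored as damage. Isoproterenol typically injures the inner left ventricular wall and apex, though, and age-matched saline hearts will establish the background. Cutting and fixing fresh myocardium can produce contraction bands, but cannot create the inflammatory infiltrate expected around necrosis at three days.

The timing suits both measurements. Two hours should catch early troponin release, while three days allows lesions to become visible even if troponin has returned to baseline. The colony might be more or less sensitive than the published range suggests, but discovering that is the purpose of the experiment, and humane endpoints cover unexpected toxicity.

I am fairly confident that none of these risks would materially distort the choice of dose, so I would go ahead as planned.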